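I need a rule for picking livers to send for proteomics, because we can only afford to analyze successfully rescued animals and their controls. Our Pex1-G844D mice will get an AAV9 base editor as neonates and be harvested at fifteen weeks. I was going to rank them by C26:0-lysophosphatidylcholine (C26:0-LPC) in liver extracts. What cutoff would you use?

That signal comes from just one of the many lipids carrying C26:0, and it does not follow their total. At your harvest age, corrected livers have near-normal total C26:0, histology and gene expression, but their C26:0-LPC is still at untreated levels, as it is in plasma. Your cutoff would discard rescued animals.

Take portions of each liver for allele sequencing, fat staining, total C26:0 and phytanic acid. Compare these with wild types and vehicle-treated mutants of matching age and diet. Send the well-edited livers that approach wild type, whatever their C26:0-LPC.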